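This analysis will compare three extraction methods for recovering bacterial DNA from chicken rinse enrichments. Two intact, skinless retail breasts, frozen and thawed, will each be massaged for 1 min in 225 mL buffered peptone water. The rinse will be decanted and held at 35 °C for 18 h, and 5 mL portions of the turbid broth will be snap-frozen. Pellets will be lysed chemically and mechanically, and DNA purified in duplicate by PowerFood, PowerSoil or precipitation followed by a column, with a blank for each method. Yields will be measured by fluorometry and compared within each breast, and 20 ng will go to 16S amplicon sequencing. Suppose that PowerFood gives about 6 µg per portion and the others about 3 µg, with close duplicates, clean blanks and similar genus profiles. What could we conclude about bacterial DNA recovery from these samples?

Fluorometry counts DNA from any source, so the first thing to consider is whether chicken DNA could account for your difference. Freezing and thawing damages tissue, and some nuclei will enter the rinse. At roughly 2.5 pg per chicken cell, though, an extra 3 µg requires over a million cells' worth in each 5 mL portion, or more than 50 million in the whole rinse, recovered by one method and missed by the others. That is a lot to shed from an intact, skinless breast in one minute. The meat is also removed before incubation, and dissolved DNA will mostly be degraded or discarded with the supernatant.

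Meanwhile, the bacteria have had 18 hours to multiply. A turbid enrichment should hold roughly 10⁸ to 10⁹ cells per mL, which at about 5 fg each gives roughly 2.5 to 25 µg per portion. Bacteria readily explain your yields, and chicken DNA is probably a minor contribution. It would be a much greater concern in an unenriched rinse or a homogenate.

The other question is whether the extra yield comes from lysing organisms that the other methods miss. If a distinct group supplied half of the PowerFood DNA, its genus profile should shift noticeably. Similar profiles instead suggest broadly better recovery of the same community, through general lysis efficiency or smaller purification losses. Because you sequence a fixed 20 ng, you would not expect the higher yield itself to change those profiles.

You could reasonably conclude that PowerFood recovers about twice as much bacterial DNA from these two enrichments, with no evident change in genus composition. All three methods supply ample material, since even 3 µg is 150 times your sequencing input. The conclusion concerns relative recovery from enriched broth, and the profiles describe what grew during enrichment rather than the original proportions on the meat.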